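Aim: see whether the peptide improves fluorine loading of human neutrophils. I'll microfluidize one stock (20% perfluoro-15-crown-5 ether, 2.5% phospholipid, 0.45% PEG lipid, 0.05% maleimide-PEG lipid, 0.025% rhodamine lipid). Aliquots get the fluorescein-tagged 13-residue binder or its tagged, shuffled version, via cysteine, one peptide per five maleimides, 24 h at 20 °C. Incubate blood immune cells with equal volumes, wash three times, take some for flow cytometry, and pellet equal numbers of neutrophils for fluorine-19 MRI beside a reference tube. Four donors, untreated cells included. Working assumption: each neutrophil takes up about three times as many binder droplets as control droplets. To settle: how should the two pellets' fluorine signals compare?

The crown ether has 20 equivalent fluorines giving one resonance, and cells contribute no appreciable background. With equal cell numbers and identical acquisition, integrated signal is proportional to droplets per cell times fluorine per droplet.

Could the two preparations differ in size, charge or fluorine content enough to mimic targeting? Both come from one microfluidized stock, so they share their size distribution, fluorine concentration and rhodamine content, and equal volumes give equal doses. The shuffled peptide has the same residues, tag and essentially the same charge. It is coupled under the same mild conditions to a fraction of a lipid present at only 0.05%. Nothing here could plausibly shift fluorine per droplet by anything near threefold. Three washes remove free droplets from both samples alike.

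Expected result: normalized to the reference tube, the binder pellet should give about three times the fluorine signal of the shuffled-peptide pellet, with some variation among donors. Untreated cells should be at noise level, and rhodamine by flow cytometry should show a similar ratio after subtracting autofluorescence.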